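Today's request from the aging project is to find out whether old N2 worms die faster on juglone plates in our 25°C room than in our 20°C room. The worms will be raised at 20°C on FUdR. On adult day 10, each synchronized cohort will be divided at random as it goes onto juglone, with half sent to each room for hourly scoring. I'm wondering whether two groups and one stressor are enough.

A hasty two-group juglone result gets aging backward when it treats day 1 adults as the strongest animals. In N2 raised like ours, resistance builds until around day 3, and day 1 worms succumb sooner than day 12 worms. Labs don't all see the same curve, so anyone measuring decline with age has to check several ages and stressors in their own hands.

But my two groups are halves of the same day 10 cohort, separated only when exposure begins. They start with the same cuticle maturity, feeding history, defenses and time on FUdR. Whether the early rise comes from changing uptake or from stronger defenses, it can't produce a difference between them. Anything the room does to them afterward is exactly what I've been asked to measure.

Two groups and one stressor are enough. I'll put three biological replicates of 20 worms per room on fresh 240 µM juglone, count survivors every hour, and compare the rooms by repeated measures ANOVA.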